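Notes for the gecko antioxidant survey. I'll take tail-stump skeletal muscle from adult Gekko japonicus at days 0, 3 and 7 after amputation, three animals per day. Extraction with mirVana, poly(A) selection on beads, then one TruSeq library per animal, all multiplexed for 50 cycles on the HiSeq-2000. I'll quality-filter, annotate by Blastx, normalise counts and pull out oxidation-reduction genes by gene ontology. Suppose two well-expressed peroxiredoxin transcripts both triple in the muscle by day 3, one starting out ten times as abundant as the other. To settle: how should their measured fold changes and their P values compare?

Counts depend on abundance, transcript length and capture efficiency. Could preparation or mapping distort these changes? Length, GC and poly(A) biases are essentially constant for a given transcript, so they cancel in its day 3 to day 0 ratio. All libraries share one protocol and run, and nothing singles out redox genes. Median-ratio or TMM normalisation handles ordinary shifts in library composition.

P values depend on effect size relative to noise, which comes from both read sampling and differences between animals. As a rough illustration, baseline counts of 500 and 5,000 carry sampling errors of 4.5% and 1.4%. Combined with 20% biological variation, these give totals of about 20.5% and 20.0%. The tenfold advantage in reads therefore buys very little precision once both transcripts are well expressed.

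Both should measure about threefold up, a log2 change near 1.6, with broadly similar P values. The more abundant transcript has a slight edge at equal biological variability, but with three animals per day, whichever varies less between geckos will probably have the smaller P.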